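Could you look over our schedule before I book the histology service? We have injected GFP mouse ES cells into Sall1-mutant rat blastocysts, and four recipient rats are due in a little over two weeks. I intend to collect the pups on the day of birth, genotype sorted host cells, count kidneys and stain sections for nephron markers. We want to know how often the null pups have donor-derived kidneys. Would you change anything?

Collecting at birth is standard, and its weakness is that it misses rescued embryos that die earlier. That matters for rat cells in mouse hosts, where rescue needs about 30–40% tail chimerism and such embryos apparently fail to survive past E14.5. Those experiments call for E13.5 collection, scoring against tail chimerism and organ culture. Your hosts are rats receiving mouse cells, so that cutoff is irrelevant. Go ahead with the newborns. Genotype them, report the proportion of live null chimeras with kidneys, and confirm donor origin alongside your nephron stains.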